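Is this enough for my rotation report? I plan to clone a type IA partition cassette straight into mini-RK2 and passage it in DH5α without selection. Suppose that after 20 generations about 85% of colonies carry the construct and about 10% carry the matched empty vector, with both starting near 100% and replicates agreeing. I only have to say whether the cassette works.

Those percentages arise because divisions occasionally produce plasmid-free cells, which accumulate without selection, and partition makes such divisions rarer. The assay can mislead when a construct is lost as fast as its control. The functional RA3 cassette does that between lac operators on mini-RK2 in E. coli unless the backbone carries lacIq, so negatives deserve a retest with both features. Your construct, however, would already be far ahead of a rapidly lost control. Keep the plain clone, show both percentages, and report that the cassette works.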